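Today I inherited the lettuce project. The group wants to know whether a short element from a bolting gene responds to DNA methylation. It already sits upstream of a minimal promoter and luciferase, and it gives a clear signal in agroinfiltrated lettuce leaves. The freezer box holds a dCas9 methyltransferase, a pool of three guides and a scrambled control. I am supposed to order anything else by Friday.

What if lettuce methylates the reporter before my enzyme does? Even a responsive element could then look inert. I need dCas9-TET1 to remove methylation, plus its dead version. I'll split the pool and include a central guide, because editing may be local. Within each leaf, I'll divide targeting/scrambled light with active TET1 by the same ratio with dead TET1. Below one, methylation supports activity, and above one, it represses. This concern rests on limited N. benthamiana evidence, so I'll bisulfite sequence scrambled and targeted patches. If lettuce looks saturated, I'll try adding methylation in methylation-free budding yeast.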